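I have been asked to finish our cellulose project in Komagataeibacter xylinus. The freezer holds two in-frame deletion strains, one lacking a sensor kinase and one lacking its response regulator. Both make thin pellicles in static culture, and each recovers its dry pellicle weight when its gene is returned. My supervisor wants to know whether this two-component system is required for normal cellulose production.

Each of these mutants still contains half of the system. The remaining kinase might phosphorylate other regulators, while the remaining regulator might collect phosphate elsewhere with no partner to switch it off. Either could thin the pellicle even if cells can manage without the pair. Rescue cannot tell me, because returning a gene also gives the leftover protein its partner back.

So I need an unmarked, in-frame deletion of both genes. I will weigh its pellicles alongside those of the wild type and both singles, all carrying empty vector, and include each mutant complemented at near-native expression. Before starting, I will decide what loss of weight would matter.

If the double makes too little cellulose and restoring both genes rescues it, I can call the system required. If the confidence interval for its difference from wild type excludes a meaningful loss, the system is dispensable in this medium, however poor the singles look. For today, I can say only that losing either gene reduces cellulose production.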